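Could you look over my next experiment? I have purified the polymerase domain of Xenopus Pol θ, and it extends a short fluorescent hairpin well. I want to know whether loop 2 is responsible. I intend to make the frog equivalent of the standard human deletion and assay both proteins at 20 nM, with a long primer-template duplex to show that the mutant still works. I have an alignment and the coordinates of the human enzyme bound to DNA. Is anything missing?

Copying the human deletion and checking it on a long duplex is the usual design, but it cannot tell you which missing residues matter. The customary boundary can remove a primer-binding arginine at the hinge. Losing that contact might cripple hairpin extension while sparing the duplex, exactly the pattern you would credit to the loop.

Map both frog endpoints onto the structure, and mark that arginine and any other DNA contacts. Then make these alongside your planned mutant:

1. Delete only the disordered, variable interior, keeping every marked residue.
2. Make the standard deletion with just the arginine put back.
3. Change the arginine to alanine in the otherwise intact domain.

Replace your single concentration with a titration, perhaps 1 nM to 1 µM, and record how much of each protein gives equal extension.

If the first two resemble wild type and the third is weak, the defect belongs to the hinge. If the first two are folded yet impaired, the body probably contributes, and you should mutate its conserved residues in combination, since they may be redundant. Evidence for the arginine rescue is narrow, so let these constructs decide for frog. Lesion bypass and cellular end joining would need their own comparisons.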